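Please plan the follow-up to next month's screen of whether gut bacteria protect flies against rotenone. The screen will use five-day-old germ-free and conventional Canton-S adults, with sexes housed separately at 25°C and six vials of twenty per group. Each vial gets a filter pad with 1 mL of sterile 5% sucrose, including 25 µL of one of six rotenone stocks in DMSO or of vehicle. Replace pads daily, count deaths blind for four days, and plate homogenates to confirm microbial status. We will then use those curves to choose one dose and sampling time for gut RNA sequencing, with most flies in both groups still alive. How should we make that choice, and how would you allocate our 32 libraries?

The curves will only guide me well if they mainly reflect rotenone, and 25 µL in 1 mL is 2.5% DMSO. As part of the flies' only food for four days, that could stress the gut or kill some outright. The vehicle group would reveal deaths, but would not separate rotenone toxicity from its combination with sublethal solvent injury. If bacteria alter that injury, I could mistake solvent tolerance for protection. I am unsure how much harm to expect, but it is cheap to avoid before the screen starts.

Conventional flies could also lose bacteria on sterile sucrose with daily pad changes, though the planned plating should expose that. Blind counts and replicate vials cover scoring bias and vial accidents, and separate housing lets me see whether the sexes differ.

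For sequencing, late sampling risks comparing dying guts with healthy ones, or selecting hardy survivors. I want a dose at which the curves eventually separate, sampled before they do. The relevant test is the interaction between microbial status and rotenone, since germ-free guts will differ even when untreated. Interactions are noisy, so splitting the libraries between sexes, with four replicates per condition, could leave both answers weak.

Before settling on a lower solvent level, I need to ask how I would know that it was low enough. Nothing here establishes what germ-free flies tolerate, so any figure is a starting point to test. I would make a generous, tenfold cut to 0.25%, adding 250 µL of tenfold stronger stock per 100 mL of sucrose and lowering the top dose if its stock will not dissolve. Ahead of the screen, I would run that vehicle against sucrose alone for four days, in both sexes and both microbial states, and reduce it further if it costs any group survival.

With the accepted level used everywhere, I would choose the lowest rotenone dose giving clear protection and the latest time at which both groups retain about 90% survival. All 32 libraries would go to the sex with clearer protection, with eight independent vials for each combination of microbial status and rotenone or vehicle. If no dose shows protection, I would hold them back.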